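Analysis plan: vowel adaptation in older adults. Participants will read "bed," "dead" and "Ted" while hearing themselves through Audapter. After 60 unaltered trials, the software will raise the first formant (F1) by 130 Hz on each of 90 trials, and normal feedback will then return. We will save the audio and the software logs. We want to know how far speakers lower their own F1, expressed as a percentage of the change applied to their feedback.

Most analysts would begin by dividing the change in produced F1 by the programmed shift, and we will do so here.

We considered whether the programmed value could misrepresent what participants hear. That becomes a serious concern when software pulls each utterance toward the speaker's median. Natural deviations are small, so tracking and filtering errors can dominate the remainder, and the gain must be chosen from re-measured headphone audio. Our manipulation adds the same 130 Hz on every altered trial. It is a large fixed displacement that does not depend on cancelling small deviations, so the routine equipment check is sufficient.

The analysis will proceed as follows.

1. We will inspect the formant tracks and average produced F1 over 40–60% of each vowel.
2. For each speaker, we will take the mean of the last 30 baseline trials and of the last 30 shifted trials.
3. We will calculate percent adaptation = 100 × (baseline mean − shifted mean) / 130.
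4. We will report the group mean with its 95% confidence interval.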